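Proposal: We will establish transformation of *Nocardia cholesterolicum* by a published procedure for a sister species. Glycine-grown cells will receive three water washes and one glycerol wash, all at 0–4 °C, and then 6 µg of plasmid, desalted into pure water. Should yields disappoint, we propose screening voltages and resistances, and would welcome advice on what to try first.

Review: Many readers would fear arcing from carried-over salt, but desalted DNA and four salt-free washes make that unlikely. I am more troubled that the fallback tunes the final treatment while leaving an inherited preparation untested. If a preparation gathers cells into masses, they probably experience that treatment unequally, whatever its setting.

In this species, near-freezing washes can produce heavy clumps, which probably shelter cells from plasmid and field. The screen could consume weeks and return poor yields throughout.

Please put wash temperature ahead of the pulse. Limited evidence, from a single strain, favours room temperature for both dispersion and transformant numbers. Inspect the resuspensions, and if poor yields come with clumps, split one culture between cold and room-temperature washes. Equalise density and the final chilling, hold the pulse at 1.25 kV, 25 µF and 100 Ω in a 1 mm cuvette, and confirm any advantage in independent cultures before changing electrical settings.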